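How can a negative control stop being negative? Hamster cells unable to make the surface sugar heparan sulfate are used as controls in binding tests. But a stock can harbour sugar-making cells, of unknown origin, which take over within weeks, until mutant and parent bind alike. A trait can be heritable in each cell and still vanish from the flask.

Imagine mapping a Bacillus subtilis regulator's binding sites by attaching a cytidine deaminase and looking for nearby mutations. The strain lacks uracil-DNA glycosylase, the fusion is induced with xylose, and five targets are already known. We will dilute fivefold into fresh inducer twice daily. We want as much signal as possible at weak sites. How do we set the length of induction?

Here again a heritable trait must last in a dividing mixture. Edited bacteria stand where the mutant hamster cells stood, and if their mutations slow them, less edited neighbours will replace them. Waiting for weak sites to build up could erase them. With hamster cells you would subclone, but our map needs the whole population's edits, so we must work on timing.

In Pseudomonas, editing can crest around 24 hours and then decline with inducer still present, probably through such overgrowth. Bacillus may differ, so find its optimum. Collect pellets every 12 hours for two days, Sanger sequence strong and weak known promoters, and plot each one's most edited base. Extend the series if it is still rising, and sequence genomes from the top of the curve.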